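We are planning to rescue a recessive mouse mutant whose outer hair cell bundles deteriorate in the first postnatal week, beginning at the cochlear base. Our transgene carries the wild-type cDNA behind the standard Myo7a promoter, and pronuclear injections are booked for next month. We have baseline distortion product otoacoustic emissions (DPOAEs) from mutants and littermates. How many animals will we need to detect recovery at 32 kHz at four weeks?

Change the promoter before sizing the cohort. Emissions at 32 kHz depend on outer hair cells toward the base, where this promoter is essentially off. It follows only the canonical Myo7a isoform, and those cells apparently make their MYO7A from another start site. A functional cDNA could therefore fail to rescue however many mice you test.

Rebuild the transgene as CAG, a loxP-flanked stop cassette, your cDNA and polyA, and cross it to Atoh1-Cre. Myo15-Cre and prestin drivers start postnatally, perhaps too late for your defect.

This design comes from general practice, so verify it during the first week and at four weeks. Image every turn with identical settings, and record the positive fraction and transgene-to-MYO6 intensity ratio separately for inner and outer hair cells.

Once basal expression is confirmed, estimate mice per group as 16 × (SD/difference)², using your baseline threshold standard deviation and the smallest recovery worth detecting. That gives roughly 80% power at a two-sided 5% significance level. Use Cre-positive mutant littermates lacking the transgene as controls.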